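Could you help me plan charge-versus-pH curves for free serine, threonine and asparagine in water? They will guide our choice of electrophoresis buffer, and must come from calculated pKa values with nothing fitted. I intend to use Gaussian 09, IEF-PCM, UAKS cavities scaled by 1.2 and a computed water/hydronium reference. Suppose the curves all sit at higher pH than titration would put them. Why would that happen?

That setup overestimates amino acid pKa values by about two units on average, dragging your curves along. D-PCM removes most of the bias, but only with explicit compensation for electron density outside the cavity. The cause is unsettled: compensation may treat that escaped charge better, or merely cancel an offset from the radii and reference.

Keep your IEF-PCM geometries. Run M06-2X/6-311++G** single points, including water and hydronium, with `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2`, `Surface=SES`. Avoid ωB97X-D. Include the −1.74 bulk-water term, rebuild the curves, and shortlist buffers allowing for two units of remaining error.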